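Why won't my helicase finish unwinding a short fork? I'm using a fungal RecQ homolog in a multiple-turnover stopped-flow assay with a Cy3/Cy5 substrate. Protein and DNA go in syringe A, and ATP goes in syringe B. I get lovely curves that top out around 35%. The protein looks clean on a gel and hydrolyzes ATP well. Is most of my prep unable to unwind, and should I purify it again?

Move the protein into the syringe with ATP and magnesium, let it incubate, and start the reaction with DNA. Run that beside your present setup with equal incubation times and final concentrations. Your current order can hide about half the activity while giving excellent curves, so you can't yet blame the prep. Begin with five minutes at 37 °C, 100 nM enzyme, 2 nM fork, 2 mM ATP and 10 mM magnesium.

Then work through the rest:

1. Vary the incubation time and ATP level. ATP used before the shot is approximately basal kcat × enzyme concentration × time, with concentrations as they are in the syringe. Extra ATP can reduce activity, possibly by upsetting the magnesium balance.

2. Fit the fraction unwound to F(t) = A1[1 − exp(−k1·t)] + A2[1 − exp(−k2·t)], using one term if that is enough. Compare the rates as well as A1 + A2.

3. Assay size-exclusion fractions individually. ATP can break up oligomers, which sizing or light scattering will show, but monomers can improve too.

4. Change both fork tails. A short 3′ loading tail or a missing 5′ tail can sharply lower the yield.

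5. Measure single binding events by mixing preformed complexes with ATP plus excess single-stranded DNA. If the amplitude collapses, most unwinding needed rebinding. The ATP-first setup can't replace this test, and its kinetics include DNA binding. Remember that strands added against reannealing may trap protein too.

6. Make sure an ATPase-dead mutant gives no increase, and quote every amplitude as a yield for its order, substrate and turnover regime.

This has been shown for only one helicase, and the reason is uncertain. ATP might reorganize the protein, stabilize it against heat or keep it from binding DNA unproductively. Reannealing could still cap either curve. If the swap makes no difference, investigate that, along with inactivation and ATP depletion.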